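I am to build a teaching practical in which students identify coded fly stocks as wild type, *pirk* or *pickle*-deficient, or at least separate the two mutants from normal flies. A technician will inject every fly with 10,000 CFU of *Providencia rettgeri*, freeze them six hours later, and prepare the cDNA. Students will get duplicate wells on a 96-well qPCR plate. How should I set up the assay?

Beginners' injection technique would be the natural fear, but the technician does all of that. What I need to think about is that the exercise distinguishes a large response from a larger one. A signal that has topped out, or that another pathway also feeds, may erase that distinction. If I reach for the familiar Diptericin, it will probably have topped out, and careful students could label every stock wild type.

With this challenge, Diptericins can fail completely to register either missing inhibitor, while *Attacin D* registers both. I will use *AttD* to separate mutants from normal flies, then *Defensin* to tell the mutants apart. *Defensin* depends on Imd alone with *Listeria*, but also on Toll with our bacterium, which can hide loss of Pickle, a repressor of Relish-only transcription. Both transcripts should thus rise in *pirk* flies, and only *AttD* in *pickle* flies.

I will supply labeled, infected wild-type cDNA as the calibrator, plus unchallenged samples. Since the pattern has not held in every lab, I will pilot all three stocks before writing the answer key.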